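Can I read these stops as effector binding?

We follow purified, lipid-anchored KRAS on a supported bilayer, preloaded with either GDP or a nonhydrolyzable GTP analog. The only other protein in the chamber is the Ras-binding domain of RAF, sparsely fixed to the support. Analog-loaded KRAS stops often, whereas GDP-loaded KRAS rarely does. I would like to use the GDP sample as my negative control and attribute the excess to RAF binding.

Calculate trapped time divided by tracked time for both samples with identical settings, and use the GDP value as your baseline. Your interpretation is reasonable.

An inactive control can mislead when it binds a slow upstream activator. In EGF-stimulated cells, for example, KRAS S17N may stop more than active mutants, probably because it holds on to SOS1. Findings on that vary, and anyone moving into cells should check by tracking and depleting SOS1. Your chamber contains no exchange factor, however. The RAF domain is the only protein partner available, so that explanation is excluded.

Proceed normally, keeping visible molecules below one per µm². At 33 ms per frame, start with tracks of ten or more frames and score a stop when a molecule remains within a 50 nm radius for at least five. Make sure that radius suits your localization precision. Give event frequency and zone size too, and match RAF density between chambers. The usual blank without RAF will show how much sticking comes from bilayer defects.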